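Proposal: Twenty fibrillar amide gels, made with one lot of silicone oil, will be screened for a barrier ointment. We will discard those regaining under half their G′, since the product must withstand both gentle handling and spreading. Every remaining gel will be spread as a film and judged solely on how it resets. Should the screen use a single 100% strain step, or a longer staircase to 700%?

Review: Variation in the oil is no concern with a single lot. The short screen does impose less deformation than use will, which can exaggerate healing. A gel may flow and recover at 100% yet fail after 700%, probably because only severe strain breaks its fibres beyond easy repair.

That exaggeration misleads when a pass is taken as evidence of performance. Here a pass only earns a place in the spreading trial, where any overrated gel will be exposed. A gel that fails at 100% has already missed your gentle-handling requirement. The staircase is therefore unnecessary for reaching the right final choice.

Use the single 100% step, with matched timings and probe strain, and send the survivors on as proposed.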